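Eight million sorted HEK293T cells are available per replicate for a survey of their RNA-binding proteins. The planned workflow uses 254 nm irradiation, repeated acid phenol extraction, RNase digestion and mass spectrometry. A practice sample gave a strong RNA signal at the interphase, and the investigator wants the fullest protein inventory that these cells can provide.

**How does that RNA signal arise?** A few crosslinks pull a whole transcript into the interphase, even if most of its proteins remain unattached and are lost.

**What would improve the inventory?** Replace irradiation with 0.1% formaldehyde for 10 minutes, quench with 125 mM glycine for 5 minutes, and extract as planned. This captures much more protein.

**What needs verifying?** Purity evidence covers few markers, so check that hnRNP C recovery requires RNase and that actin and histone H3 are excluded. Use UV afterward to establish direct binding for important hits.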